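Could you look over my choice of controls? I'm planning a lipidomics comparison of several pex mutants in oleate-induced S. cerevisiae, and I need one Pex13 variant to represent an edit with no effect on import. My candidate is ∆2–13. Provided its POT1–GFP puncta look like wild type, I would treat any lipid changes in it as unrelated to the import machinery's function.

Native Pex7 is plentiful enough to hide this deletion's import defect in oleate-induced yeast. With about a tenth as much, the mutant imports PTS2 cargo poorly and wild type remains normal, so your puncta cannot certify a neutral edit. To vet a candidate, lower Pex7 tenfold with a tetracycline-responsive riboswitch, verify equal depletion by blot, and image it alongside wild type. Compare membrane-associated Pex7 at native expression too, since ∆2–13 accumulates it even then. Move ∆2–13 into your impaired group, and choose a control that passes both tests.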